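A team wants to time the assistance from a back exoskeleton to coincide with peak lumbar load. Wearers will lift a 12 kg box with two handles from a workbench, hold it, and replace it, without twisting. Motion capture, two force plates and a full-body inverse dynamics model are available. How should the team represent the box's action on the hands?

The tempting choice is to calculate this input from a simple rule. But a model has to obey its rules even where they are false, and its remaining quantities bend to compensate, often with no visible flaw. When a polymer film flattens on a nonstick coating, for instance, an analysis that forbids sliding explains the extra speed as low viscosity, and still fits well.

The rule here would give each hand half the force needed to support and accelerate the box. It omits the bench, which shares the weight during pickup and placement. The calculated spinal load absorbs that omission, so the exoskeleton could be tuned to the wrong moment.

In the first and last quarters of handling, mass-based forces can exaggerate peaks by up to about a quarter, making them early at pickup and late at placement. Not every laboratory finds this, so the team should check. It should fit six-axis load cells to the handles, record ground reactions simultaneously, and use box markers to transform the readings into laboratory coordinates. These loads should be applied throughout, without also adding the box's mass. Before accepting the shortcut for later sessions, the team should compare the size and timing of each peak under both methods, since whole-phase averages can hide disagreement.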